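Five microlitres of 2% albumin contains a hundred micrograms of protein. Fat cells are often isolated in albumin, and some stays through repeated washes. Since the cells have little protein themselves, an assay credits them with far too much. Whenever removal is incomplete and detection is indiscriminate, the residue gets counted as the target. Now try this one.

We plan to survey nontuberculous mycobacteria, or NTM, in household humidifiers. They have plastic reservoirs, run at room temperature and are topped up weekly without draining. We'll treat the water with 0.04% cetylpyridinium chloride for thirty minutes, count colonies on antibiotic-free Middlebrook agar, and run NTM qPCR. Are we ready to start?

Again we have partial removal followed by a detector that accepts the remainder. The chemical is our wash, surviving bacteria are our albumin, and the agar is our protein assay. We could mistake the grubbiest reservoir for the richest in NTM.

In humidifiers that's a suspicion. At stagnant, high-background taps, though, NTM can be under a tenth of isolates, against three quarters or more at cleaner ones, even when qPCR is high. And while you can leave albumin out, these bacteria arrive with the sample.

So amend the plan first. Add heterotrophic plate counts to flag doubtful reservoirs. Pick at least ten percent of colonies at random, identify them by MALDI-TOF, and multiply each reservoir's count by its own NTM share.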